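Five minutes in detergent strips lamin, the nuclear lining, from worm cells entering meiosis. Mutants missing a few of its phosphorylation sites lose it just as readily, although their lamin largely fails to move into the nuclear interior. Possibly the remaining phosphorylation suffices for extraction.

I also read about bacteria rescued by replacement membrane transporters. Variants that support growth with the pathway artificially induced often fail under native expression, perhaps because survival was easier during selection. Both tests seem satisfied by a remnant of function.

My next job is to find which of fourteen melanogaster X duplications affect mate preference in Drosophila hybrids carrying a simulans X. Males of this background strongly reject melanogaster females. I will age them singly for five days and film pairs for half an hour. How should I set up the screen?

I too could be scoring an outcome that a remnant sustains. Leftover aversion, like leftover phosphorylation or transport, may give the normal result, probably because several cues each discourage courtship. With melanogaster females, I could dismiss a segment that matters.

So I will offer F1 hybrid females, which are disfavoured but sometimes courted, to half of each line's males, and simulans females to the rest. Carriers court much less than duplication-free males, so my comparison belongs within each line. I will subtract the fraction courting simulans females from the fraction courting F1 females and pursue positive differences.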